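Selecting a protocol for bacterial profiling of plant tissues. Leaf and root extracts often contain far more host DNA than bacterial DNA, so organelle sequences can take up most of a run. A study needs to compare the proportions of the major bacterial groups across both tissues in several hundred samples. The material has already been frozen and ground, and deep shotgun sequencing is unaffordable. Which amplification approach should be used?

I would amplify 16S V4 with the updated 515F/806R primers, adding peptide nucleic acid (PNA) clamps to block plastid and mitochondrial templates. This cuts host reads while keeping the broad bacterial coverage you need to compare major groups, and it works on ground material.

Start with 25 µl reactions containing about 10 ng of DNA, 0.2 µM of each primer and 0.5 to 1 µM of each clamp. Run 25 to 30 cycles, with a 10 second clamp binding step at 78°C before annealing at 50 to 55°C. Warm the PNA stocks to about 60°C and mix before use, because they tend to precipitate.

Before ordering, check the clamps against your host's organelle sequences. Many Asteraceae, for example, need a modified plastid clamp. Then pilot about six extracts per tissue and a mock community, with and without clamps. Compare both the host fraction and the bacterial proportions, since the plastid clamp can suppress some bacteria. Use the results to budget for 10,000 to 20,000 bacterial reads per sample, allowing extra depth for leaves.

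Check the main groups by taxon-specific qPCR on those same extracts, looking for excesses as well as deficits in the reads. Even a group with poor predicted coverage can be inflated if it amplifies better than its competitors. Compare ratios between groups, since total 16S assays can also count organelles, and run the mock too, as qPCR has its own biases.

If host reads still swamp the pilot, or you have too many host species for one clamp set, 799F/1193R is the best alternative. It is cheap and largely avoids chloroplasts, but it misses Cyanobacteria, can skew other groups in either direction and usually needs size selection to remove the larger mitochondrial product. If host reads turn out to be modest, unclamped V4 with a little more sequencing may be cheapest.

Whichever you choose, use the same protocol for both tissues, or method bias will look like a tissue effect. Randomise leaves and roots across plates, include an extraction blank and a mock on each, and remove the remaining organelle reads before calculating proportions.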